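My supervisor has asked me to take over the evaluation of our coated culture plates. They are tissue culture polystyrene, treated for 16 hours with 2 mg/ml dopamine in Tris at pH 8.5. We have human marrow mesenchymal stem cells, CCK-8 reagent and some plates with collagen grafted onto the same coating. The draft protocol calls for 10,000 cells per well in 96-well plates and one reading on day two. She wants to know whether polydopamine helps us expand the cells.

The usual approach is to take one absorbance reading and call a high value good growth and a low value toxicity. That merges attachment, division and metabolism into a single number. On plastic that already works well, contact with polydopamine alone can strengthen attachment while slowing division, so the verdict depends on when I look. I expect a lead for roughly 12 hours, followed by a deficit over 24–72 hours as fewer cells accumulate.

Other groups have reported mixed outcomes, so I will establish the direction and size with this pilot.

1. I will keep uncoated, polydopamine-only and collagen-grafted wells separate. Collagen can raise the signal and conceal the effect, whereas serum in the medium is no substitute for it. I will also include dilute and brief coatings, which may do nothing detectable.
2. I will reduce seeding to 3,000 cells per well so that crowding does not flatten the difference.
3. Most importantly, I will read at 6, 24, 48 and 72 hours, subtract matching blanks, and divide by that time's uncoated value. I am looking for a ratio that starts above 1 and ends below it.
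4. I will estimate cell numbers from DNA and calculate corrected signal per cell. If that stays level between groups, the missing signal represents fewer cells.
5. I will confirm slower division with EdU and calculate doubling time during exponential growth as elapsed time × ln 2 / ln(final count / initial count).
6. I will measure adhesion as the fraction retained after spinning inverted plates at 900 g for 10 minutes.
7. I will expose the reagent and its colored product to cell-free coatings, repeat with an ATP assay, and test free particles on cells. Harmless particles would still leave a contact effect possible.

If the pattern holds, I will tell her that the coating holds cells more firmly but yields fewer of them, with normal activity per cell.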